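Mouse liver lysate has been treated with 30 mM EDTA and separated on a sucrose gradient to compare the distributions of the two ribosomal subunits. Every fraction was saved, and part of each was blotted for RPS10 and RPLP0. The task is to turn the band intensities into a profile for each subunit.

Each band sums subunit-bound and released protein. For fraction i, the loading-corrected signal is therefore P(i) = kθR(i) + F(i), where R measures the corresponding rRNA, θ is the proportion of subunits retaining the protein, k is a scale factor and F is released signal.

Protein maps subunits only when θ is substantial and F is negligible. In human lysate, 30 mM EDTA apparently drives θ near zero for RPS10, leaving it atop the gradient, and lowers θ partly for RPLP0. Mouse retention needs checking. Measure 18S and 28S directly, then test whether each protein follows.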